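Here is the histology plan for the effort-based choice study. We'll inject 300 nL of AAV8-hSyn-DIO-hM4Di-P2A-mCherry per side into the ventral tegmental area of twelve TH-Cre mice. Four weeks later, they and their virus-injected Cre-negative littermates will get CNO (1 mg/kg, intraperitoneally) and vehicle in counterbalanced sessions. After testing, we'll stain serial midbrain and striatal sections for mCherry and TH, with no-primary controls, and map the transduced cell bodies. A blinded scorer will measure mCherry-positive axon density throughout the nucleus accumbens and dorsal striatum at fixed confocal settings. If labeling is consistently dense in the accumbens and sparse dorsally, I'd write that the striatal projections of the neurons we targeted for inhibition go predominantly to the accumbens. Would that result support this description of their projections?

Your construct suits this question, because P2A yields mCherry as a separate, soluble protein from the same transcript as hM4Di. With a receptor fusion, regional brightness could reflect where the receptor is trafficked. Free mCherry should fill the axons, and four weeks should be enough to reach both regions, so the slightly longer route to the dorsal striatum is unlikely to explain sparse labeling there.

TH-Cre can drive expression in some nondopaminergic midline neurons, and 300 nL can spread into the medial substantia nigra. Neither undermines your sentence, since you describe the neurons you targeted, whatever their identity, and the TH stain and cell body maps will show which they were. Substantial nigral spread would also tend to add dorsal labeling, working against the result you describe. The injected Cre-negative littermates cover leaky expression, and together with the no-primary sections they will reveal any regional difference in background.

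The two territories are also built differently. The dorsal striatum is larger and is crossed by unlabeled fiber bundles, so a small density advantage in the accumbens need not mean more axon overall. But you are proposing a consistent dense versus sparse contrast, and serial sampling throughout both structures will show its extent and catch any strong dorsomedial patch. Some accumbens axons will be passing through toward neighboring targets, though these are unlikely to account for a dense network across the nucleus. Measuring both regions within each brain, blind and at fixed settings, largely removes variation in transduction and scoring.

These neurons may well project to the prefrontal cortex or amygdala too, but you have limited the statement to their striatal projections and made clear which regions you compared. It also makes no claim that the accumbens mediates any change in effort-based choice, which systemic CNO could not establish, and it holds regardless of how well CNO silences the cells.

So yes, I'm fairly confident that this result would support your description, and I would go ahead with the histology and the wording as planned.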